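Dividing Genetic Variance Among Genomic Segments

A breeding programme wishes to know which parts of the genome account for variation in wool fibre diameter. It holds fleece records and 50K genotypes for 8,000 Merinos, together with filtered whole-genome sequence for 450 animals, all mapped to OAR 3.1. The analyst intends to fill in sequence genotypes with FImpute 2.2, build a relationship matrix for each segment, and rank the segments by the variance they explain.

The ranking is fair only where genotypes are reliable, since a badly imputed segment can appear to explain little. Standard variant filters do not ensure this. Where sequence variants are crowded and array markers scarce, haplotypes are hard to distinguish, and FImpute may return poor calls or abort the entire chromosome.

The analysis therefore begins with two counts per non-overlapping megabase: sequence variants and array markers. Windows well below the chromosome median for markers are flagged, particularly if they are well above it for variants. No threshold has been validated.

With this software and assembly, 70–74 Mb of chromosome 10 is deleted from the reference, targets and map, and the markers are reindexed. Evidence for that exclusion is limited, so it should be checked against the counts. Any other chromosome that aborts is rerun without its most extreme flagged block. Remaining flagged windows stay in.

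Local accuracy is then estimated by withholding each fifth of the sequenced Merinos in turn and imputing them from array markers alone. Segments where true and imputed genotypes correlate below about 0.7 are labelled unreliable. Deleted segments are reported as untested, never as explaining zero variance.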